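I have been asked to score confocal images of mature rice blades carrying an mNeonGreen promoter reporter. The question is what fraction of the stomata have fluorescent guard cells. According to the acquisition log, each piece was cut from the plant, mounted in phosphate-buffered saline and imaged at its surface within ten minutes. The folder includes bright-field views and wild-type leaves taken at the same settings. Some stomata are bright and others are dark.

Whether a reporter in rice blades survives ClearSee depends on which protein it is and how it was fixed. Cleared mClover3 needs scraping and three hours of fixation under cycled vacuum, while mNeonGreen fares badly even when fixed overnight. These pieces, however, went straight from plant to microscope, so there was no fixation or clearing in which to lose signal. Guard cells also lie at the surface, where I can see them directly. I will set the background threshold from wild type, locate stomata in bright field and report the positive fraction as usual.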